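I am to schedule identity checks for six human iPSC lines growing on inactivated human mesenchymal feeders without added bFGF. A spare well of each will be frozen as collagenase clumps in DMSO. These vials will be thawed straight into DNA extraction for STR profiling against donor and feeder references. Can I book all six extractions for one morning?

The harvest follows a habit from other culture systems, and a borrowed habit can upset a schedule by reducing yield. On these feeders, clumps give fewer colonies after thawing than Accutase single cells, probably in part because they offer fewer starting points for growth.

That could delay me only if I needed regrowth. These samples will never be plated, and a clump carries the same genotype whether or not it could found a colony. A well supplies ample DNA for STR typing, and the feeder reference accounts for any carried-over alleles.

I will keep the collagenase harvest, freeze one vial per line, and book all six extractions together.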